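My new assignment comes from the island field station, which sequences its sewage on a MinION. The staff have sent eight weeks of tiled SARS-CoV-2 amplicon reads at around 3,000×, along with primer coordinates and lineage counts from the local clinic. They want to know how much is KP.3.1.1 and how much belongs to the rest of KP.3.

Nanopore errors catch my attention first, but the references matter on any instrument. Circulating KP.3 genomes differ from their lineage root and may share mutations with neighbors. One barcode per lineage can therefore misdivide them, even with deep coverage and narrow bootstrap intervals.

I will fit haplotypes with WEPP, supplying reads, primers, the reference and a complete, labeled mutation-annotated tree for those weeks, ancestors included. After masking bases below Phred 20, it places reads by parsimony, selects up to 300 well-supported nodes and expands them to about 5,000 candidates. It fits proportions by minimizing depth-weighted absolute errors in allele frequency. Haplotypes under 0.5% merge into their nearest candidate, rarest first. Neighbors within two mutations are added, and fitting repeats until stable, for ten rounds at most.

Only then will I total the two groups, pooling them if indistinguishable haplotypes straddle the boundary.

A gain on real nanopore samples is not established. I will test simulated mixtures of real genomes with nanopore-like errors and compare against the clinic's proportions, allowing about a week's lag.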